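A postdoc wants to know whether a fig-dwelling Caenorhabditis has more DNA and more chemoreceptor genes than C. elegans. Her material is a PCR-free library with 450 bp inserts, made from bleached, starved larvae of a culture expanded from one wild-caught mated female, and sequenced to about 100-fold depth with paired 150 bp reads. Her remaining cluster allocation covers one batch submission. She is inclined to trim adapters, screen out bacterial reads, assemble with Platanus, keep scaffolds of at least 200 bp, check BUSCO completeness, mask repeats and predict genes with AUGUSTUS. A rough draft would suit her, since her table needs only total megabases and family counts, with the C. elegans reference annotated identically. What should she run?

Assembly length and predicted gene number are good measures in C. elegans because a selfing, essentially homozygous strain yields one sequence per locus. A culture founded by a wild mated female comes from an outcrossing population and can carry four haplotypes, or more if she mated repeatedly. Outcrossing Caenorhabditis can be extremely polymorphic, although the level in this culture is unknown.

Platanus merges moderately different alleles, but highly divergent ones may remain separate, especially with only 450 bp inserts. A 200 bp cutoff retains those pieces, and AUGUSTUS can then count alleles and gene fragments as extra chemoreceptors. Both numbers in the table could rise, producing exactly the result under test. BUSCO offers limited protection, since conserved genes merge more readily than variable receptor clusters, and annotating the reference identically cannot reproduce an error arising in assembly. Collapsed repeats would pull the length down, with no reason for the errors to cancel.

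Bacterial contamination is a smaller concern after bleaching, starvation and screening, and the depth is ample. The PCR-free library also provides a remedy, because its coverage should track copy number closely. Two separately assembled alleles share one locus's worth of reads, while true duplicates each receive a full share.

She should run her pipeline with one addition in the same submission: map the screened reads back, keeping one placement per read, and derive both numbers from depth. Genome size is then total nematode read bases divided by the full depth at single-copy BUSCO genes, excluding any partial-depth peak. Family size is the sum of its gene models, each weighted by its depth relative to that baseline and by the fraction of a full receptor it covers, with the same length weighting for C. elegans. Those estimates belong in the table, with small differences treated as unresolved.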